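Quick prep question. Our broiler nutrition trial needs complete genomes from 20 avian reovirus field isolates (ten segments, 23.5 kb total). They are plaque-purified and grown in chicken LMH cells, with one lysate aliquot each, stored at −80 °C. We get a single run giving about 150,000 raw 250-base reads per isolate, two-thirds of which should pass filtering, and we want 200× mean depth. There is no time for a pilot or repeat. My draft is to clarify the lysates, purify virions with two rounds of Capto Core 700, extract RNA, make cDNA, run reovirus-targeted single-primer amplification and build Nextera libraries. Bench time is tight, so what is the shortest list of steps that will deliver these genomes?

Start with how many reads must be viral. Covering 23.5 kb at 200× takes 4.7 million bases. Your 100,000 filtered reads supply at most 25 million, so about 19% must be reovirus, and somewhat more after trimming and uneven pooling. An infected cell lysate is dominated by host RNA, so you need substantial enrichment to get there.

Now consider what could travel with the virus and use up those reads. Capto Core 700 traps material small enough to enter its beads, roughly below 700 kDa, and lets larger particles pass. It removes many proteins and small nucleic acid fragments, which is useful. However, ribosomes and their subunits are above that cutoff, so they can emerge alongside virions even after two rounds. A clean-looking preparation may still contain mostly chicken ribosomal RNA.

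Targeted amplification helps, but short primers can misprime on a very abundant template, and anything that acquires the primer tag is then amplified. Your draft might clear 19%, but you cannot check beforehand or repeat the run. Removing ribosomal RNA directly addresses the likeliest competitor, and all 20 samples can be treated together in a few hours.

Could another step go to make room? Amplification supplies both enrichment and enough DNA for the libraries, while the resin removes host material that ribosomal probes will miss, so I would keep both. Mixed strains are unlikely after plaque purification, and storage at −80 °C is no concern for this sturdy virus. Neither calls for extra work.

Keep your draft and add one step, chicken ribosomal RNA depletion. Clarify, run both Capto Core rounds, extract RNA, deplete, make cDNA from heat-denatured RNA, amplify with the single primer and build Nextera libraries. Host carryover is a risk rather than a certain failure, but it is worth removing with only one attempt. I am fairly confident this will give all ten segments at 200× mean depth.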